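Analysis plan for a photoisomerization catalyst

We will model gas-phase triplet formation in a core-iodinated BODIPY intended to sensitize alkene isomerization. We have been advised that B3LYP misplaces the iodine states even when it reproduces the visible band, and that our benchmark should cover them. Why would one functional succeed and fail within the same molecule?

The excitations differ in kind. The bright singlets stay on the ring, whereas iodine (n,π*) excitations move charge onto it. With little exact exchange, B3LYP underestimates charge-transfer energies, here by over 1 eV. Since these and the C–I σ* states carry the strong spin–orbit coupling, our ADC(2) benchmark will cover both alongside the bright states, using ten excited singlets and ten triplets matched by character. We will run the dynamics with Tamm–Dancoff BHLYP-D3, which removes most of the misplacement, and include S0–S6 and T1–T10.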